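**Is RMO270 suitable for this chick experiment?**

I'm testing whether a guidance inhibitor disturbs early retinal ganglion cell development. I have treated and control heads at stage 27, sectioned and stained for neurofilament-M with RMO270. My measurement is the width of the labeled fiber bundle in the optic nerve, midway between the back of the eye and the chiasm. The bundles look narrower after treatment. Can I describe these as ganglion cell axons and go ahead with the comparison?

Yes, your stain is suitable. Identity becomes a concern when people count neurofilament-M-positive cell bodies inside the young retina. Precursors of the other neuronal classes express the protein transiently there, so that job calls for markers such as Islet1 with the appropriate exclusions.

You are measuring in the optic nerve, behind the eye. Amacrine, horizontal, bipolar and photoreceptor precursors send no axons there. Ganglion cells supply the retina's output, so the usual reading of those fibers holds, and you need no additional cell type markers.

Go ahead with the slides you have. Keep the section orientation and the position along the nerve consistent, because an oblique or glancing cut changes the apparent width. Use the same imaging settings and boundary criterion throughout, measure with the treatment labels hidden, and average the sections so that each embryo contributes one value.

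Report the result as the width of the ganglion cell axon bundle. Width depends on packing and axon caliber as well as axon number, so keep your conclusion in those terms.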